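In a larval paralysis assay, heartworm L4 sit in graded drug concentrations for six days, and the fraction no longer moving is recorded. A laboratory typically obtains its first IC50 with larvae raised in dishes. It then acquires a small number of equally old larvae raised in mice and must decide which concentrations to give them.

Suppose the immotile fraction at concentration C is C/(IC50 + C). Dish-raised larvae, motile but stunted, have an IC50 of K. Host-reared larvae can be far less sensitive, with an IC50 of R × K. For moxidectin, R is of the order of 100, so even 10K immobilises only 10/110, or 9%. Reaching 50% takes 100K, and 90% takes 900K. A series centred on K therefore misses the curve. Extend it two to three logs above K, solubility permitting. R is poorly established, so measure it by running both groups together.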